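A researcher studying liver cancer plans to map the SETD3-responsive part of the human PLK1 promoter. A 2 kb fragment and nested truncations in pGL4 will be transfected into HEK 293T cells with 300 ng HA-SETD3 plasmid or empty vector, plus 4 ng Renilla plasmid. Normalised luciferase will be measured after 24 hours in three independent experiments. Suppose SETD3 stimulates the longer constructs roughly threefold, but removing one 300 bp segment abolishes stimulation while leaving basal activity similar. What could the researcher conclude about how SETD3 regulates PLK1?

One concern is that HEK 293T cells may supply different transcription factors from liver cancer cells. To make the mapping irrelevant, the response would have to depend on a factor or element that liver cancer cells do not use. That is possible, but PLK1 is controlled largely by cell-cycle machinery shared among proliferating cells. The host therefore limits how far the result can be generalised without undermining the mapping itself.

Another concern is that SETD3 might lower Renilla expression or affect the reporter backbone, inflating normalised activity. Such an effect should also appear with the shorter constructs. Selective loss of stimulation argues against it, while preserved basal activity shows that the deletion has not simply disabled the promoter.

The researcher could conclude that overexpressed SETD3 stimulates the PLK1 promoter reporter and that the 300 bp segment is required for this response in these constructs in 293T cells, while being largely dispensable for basal activity. The result does not show that the segment is sufficient, that SETD3 binds it, or that methyltransferase activity is involved. An indirect effect, including one through the cell cycle, remains possible. Testing the deletion and endogenous PLK1 expression in liver cancer cells would extend the conclusion to that setting.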